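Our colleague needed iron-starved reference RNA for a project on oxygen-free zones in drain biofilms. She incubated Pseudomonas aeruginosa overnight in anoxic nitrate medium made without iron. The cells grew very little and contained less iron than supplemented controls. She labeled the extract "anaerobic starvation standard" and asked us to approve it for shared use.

The label is premature. Nitrate-respiring cells can be stalled and iron-poor while PrrF and pvdS remain almost uninduced. She should instead add 10 µM calprotectin, which binds Fe(II), to replete nitrate medium containing 5 µM Fe(II) and 1 mM calcium, then harvest after about 8 anoxic hours at 37°C. That generally lets cells multiply and strongly induces both transcripts, though it restricts other metals too. Because reports from different groups disagree, approval should wait until she confirms growth and measures induction against a buffer-only control.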